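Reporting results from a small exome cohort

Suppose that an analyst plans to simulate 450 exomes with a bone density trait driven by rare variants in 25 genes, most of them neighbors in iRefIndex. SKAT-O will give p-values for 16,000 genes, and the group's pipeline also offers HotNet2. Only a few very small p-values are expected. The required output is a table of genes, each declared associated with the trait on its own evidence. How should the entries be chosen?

In underpowered rare-variant data, causal genes often rank highly without reaching significance. This matters when the scores are to become input for HotNet2. In simulated exomes of this kind, heating only genes with a false discovery rate (FDR) below 0.05 sacrifices sensitivity, and the program will not run on fewer than 20 genes. For that job, one gives −log p heat to genes with FDR < 0.5, or to the top 20 if fewer qualify, and zero to the others.

The table required here, however, declares each gene associated on its own evidence. A strict multiple-testing threshold is the right tool for such claims, and the usual procedure applies.

1. Choose the error criterion before looking at the results. Use a family-wise error rate of 0.05 to guard against even one false entry, or an FDR of 0.05 to limit the expected share of false entries.
2. Run SKAT-O with the planned covariates, and inspect a quantile-quantile plot to confirm that the p-values are not inflated.
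3. Count all the genes tested. For family-wise control, divide 0.05 by that count. With 16,000 genes, this Bonferroni threshold is about 3.1 × 10⁻⁶.
4. For FDR control instead, sort the p-values from smallest to largest. Find the largest rank k whose p-value is at most 0.05 × k/16,000, and accept all genes up to that rank.
5. Report the passing genes with their p-values, the criterion and the number of tests. Explain that absence from the table does not rule out an effect.

The table may be short or even empty. Padding it to 20 entries would import a software requirement from an unrelated task, while an FDR of 0.5 would tolerate a list in which about half the claims were false. Apply the strict threshold and list only the genes that pass.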